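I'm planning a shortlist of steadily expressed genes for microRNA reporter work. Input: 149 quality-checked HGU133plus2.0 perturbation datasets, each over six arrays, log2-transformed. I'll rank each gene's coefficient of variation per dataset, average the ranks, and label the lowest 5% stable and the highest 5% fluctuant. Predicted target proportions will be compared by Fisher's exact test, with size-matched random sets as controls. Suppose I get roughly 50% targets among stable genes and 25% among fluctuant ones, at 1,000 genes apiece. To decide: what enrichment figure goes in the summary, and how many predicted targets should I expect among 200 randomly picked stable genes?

I have about 500 predicted targets among 1,000 stable genes and 250 among 1,000 fluctuant ones. That gives a ratio of proportions of 2, while the odds are 1 against one third, giving an odds ratio of 3. Fisher's test will usually print the latter, so I need to keep the labels straight.

Does the arbitrary 5% cutoff worry me? Tails generally show a sharper contrast than broader groups would, and they say little about the genes in between. That would matter if I were claiming a twofold effect across the genome. Here, though, the stable tail is the shortlist itself, and the 200 genes come from that very set. Another cutoff might change the ratio, but it cannot change the composition of this list, and a gap of 25 percentage points is far too large to be an accident of a few borderline genes.

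I also wonder about calculating the coefficient of variation on log2 values. Dividing by mean log intensity favours highly expressed genes, and target predictions also track 3′ UTR length. Those differences could explain a fair part of the association, so I would match on both before claiming that microRNAs cause stability. They don't alter how many listed genes carry a prediction, and good expression is useful for reporter work anyway.

For the summary, I'd write that predicted targets are twofold enriched in the most stable 5% relative to the most fluctuant 5% (50% versus 25%, with a rough 95% interval of 1.8 to 2.3 and an odds ratio of 3). Enrichment over all genes is a separate figure, obtained by dividing 50% by the random-set proportion. Among 200 randomly picked stable genes, I'd expect about 100 predicted targets, with roughly 88 to 112 in 95% of draws.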